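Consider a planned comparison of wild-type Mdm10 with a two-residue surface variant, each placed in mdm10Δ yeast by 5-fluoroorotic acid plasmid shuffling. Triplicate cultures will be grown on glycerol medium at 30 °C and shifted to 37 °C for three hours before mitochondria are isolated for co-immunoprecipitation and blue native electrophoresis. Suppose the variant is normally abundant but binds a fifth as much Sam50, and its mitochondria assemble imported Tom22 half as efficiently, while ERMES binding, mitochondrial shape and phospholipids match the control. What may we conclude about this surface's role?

Loss of mitochondrial DNA deserves a thought, because cells without functional Mdm10 are prone to it, and the resulting defects could be mistaken for a specific effect of the variant. Here, though, plasmid shuffling keeps a copy of MDM10 present throughout strain construction, and growth on glycerol requires respiration. Cells that lose their mitochondrial genome cannot multiply in those cultures. To explain a halving of Tom22 assembly, a large fraction would have to lose it during the three hours at 37 °C, which is roughly one generation or less on glycerol. That is implausible, particularly with normal mitochondrial shape and phospholipids.

The substitutions might also loosen the whole barrel at 37 °C, reducing Sam50 binding without identifying a particular functional surface. However, misfolding extensive enough to remove four-fifths of that binding should also affect abundance, ERMES binding or the functions that depend on ERMES. All of those are preserved, and the wild-type control experiences the same temperature shift. A local structural change remains possible, but that would still implicate this region. Normal shape and lipids also argue against a general membrane defect as the cause of poor assembly.

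You may conclude that this surface is needed for stable association of Mdm10 with the SAM complex and for efficient Tom22 assembly into the TOM complex, while the altered residues are dispensable for ERMES binding, mitochondrial shape and phospholipid composition under these conditions. The variant thus separates Mdm10's two roles and supports the view that SAM-bound Mdm10 promotes Tom22 assembly independently of its ERMES function. A fivefold fall in binding alongside a twofold fall in assembly is reasonable, since the amount of complex surviving extraction need not scale with assembly rate. The surface is a likely SAM interface, although showing that these residues directly touch Sam50 would take site-specific crosslinking or structural evidence.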